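A nearly blank immunoassay might persuade you that serum contains little of the complement protein C1r. It is actually abundant, but some antibodies miss it, probably because it is enclosed in a calcium-dependent complex. They detect it once EDTA takes the calcium away.

A botanist might likewise declare xylan, a cell-wall polymer, absent from layers of oat grain that an antibody fails to label. Those layers light up after alkali treatment, probably because acetyl groups have come off. Both assays measure exposure, which is easily confused with quantity.

Exercise.

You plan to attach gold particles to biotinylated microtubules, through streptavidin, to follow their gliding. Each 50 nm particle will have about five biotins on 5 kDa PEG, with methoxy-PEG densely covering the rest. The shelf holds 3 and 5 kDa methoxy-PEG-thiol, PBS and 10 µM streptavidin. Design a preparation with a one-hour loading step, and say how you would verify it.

Solution. A few small targets must be found among many bulky neighbours, and whichever ones are covered will behave as though absent. Methoxy-PEG can be to biotin what the complex is to C1r, or acetyl groups to xylan. Little streptavidin would attach, and you might wrongly blame poor biotinylation of the microtubules. Those other coverings can be removed before detection, whereas this one is needed to stabilise the gold, so its height must be chosen beforehand.

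The 5 kDa option probably buries the biotin. It gives an association constant near 10²–10³ M⁻¹s⁻¹, at least ten thousand times below the solution value, so a hundredfold excess at 17 nM leaves most particles empty.

Choose 3 kDa, letting the tethers protrude. Add particles gradually to stirred streptavidin at 17, 170 and 1,700 nM. Wash, match particle concentrations, and measure initial capture on a biotin surface, below the transport limit and corrected with a blocked control. Estimate proteins per particle as at most 5 × (rate/plateau rate), and take a batch near the plateau for the microtubules.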